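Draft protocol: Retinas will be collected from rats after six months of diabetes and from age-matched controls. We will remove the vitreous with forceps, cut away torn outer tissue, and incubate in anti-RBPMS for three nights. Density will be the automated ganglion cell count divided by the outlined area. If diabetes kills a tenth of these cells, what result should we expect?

Comments: Fragility will decide which tissue gets measured. Whenever a condition affects what survives handling, the survivors give a distorted comparison. In long migration assays, for instance, cells that cross a membrane and drop off go uncounted, so weaker adhesion resembles poorer movement.

Here the sparsely populated periphery drops out, lowering totals and inflating density. Should diabetic retinas tear more, expect a deficit smaller than a tenth, or none. Replace individual outlines with a region common to all mounts.

1. Notch the superior pole before flattening.
2. Close relief cuts digitally and superimpose the outlines at the optic disc.
3. Measure each animal's density within the intersection.
4. Report whole-mount density and missing area by group alongside it.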